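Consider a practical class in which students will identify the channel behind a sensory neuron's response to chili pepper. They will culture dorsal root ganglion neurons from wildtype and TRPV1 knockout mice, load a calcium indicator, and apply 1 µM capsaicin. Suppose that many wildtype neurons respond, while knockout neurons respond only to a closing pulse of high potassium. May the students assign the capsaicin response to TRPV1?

They may. A TRPV1 knockout can mislead when the stimulus also acts through TRPA1. The nitric oxide donor SNAP is the known example: in unsensitized mouse cultures, its slow TRPA1 response is almost absent after TRPV1 deletion, though largely present during acute TRPV1 blockade. Experience with other agonists differs from one laboratory to another, so a stimulus that acts on both channels should be checked in wildtype cells treated with a blocker.

Capsaicin at 1 µM has no TRPA1-mediated component to lose. Whatever the deletion does to TRPA1, it cannot account for the missing signal, and the conventional procedure is sufficient.

1. Culture both genotypes side by side, using the same medium and time in culture, because growth conditions affect capsaicin sensitivity. Use several mice of each genotype.

2. Load the cells with Fura-2 AM, wash them, and allow time for the dye to de-esterify. Code the coverslips so that scoring is blind.

3. Record a stable baseline, then apply vehicle alone to reveal any response to the solvent or the change in flow.

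4. Apply 1 µM capsaicin for 30 seconds and wash it out, recording the ratio of fluorescence excited at 340 and 380 nm throughout.

5. Finish with 50 mM potassium chloride. This identifies living, excitable neurons and shows that silent cells could have reported a calcium rise.

6. Score every cell against a threshold chosen beforehand. For each mouse, divide the number of capsaicin responders by the number of viable neurons, and record the peak rise above baseline.

7. Compare the genotypes, treating each animal as one replicate.

When healthy knockout neurons lack the response seen in their wildtype counterparts, report that TRPV1 mediates the calcium response to capsaicin.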